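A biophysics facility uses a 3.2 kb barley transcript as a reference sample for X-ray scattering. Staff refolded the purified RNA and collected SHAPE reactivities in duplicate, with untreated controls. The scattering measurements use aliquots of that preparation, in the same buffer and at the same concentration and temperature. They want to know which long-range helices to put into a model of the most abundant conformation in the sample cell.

The choice of analysis follows from how the signal arises. SHAPE reagents modify flexible nucleotides, and each reactivity averages over the molecules in the tube. Abundant conformations therefore dominate the profile. A pairing that forms briefly, or only with a protein, can look open and be penalized during folding. When the goal is to find functional pairings, that is a reason to draw extra candidates from a fold without SHAPE.

Here the target is the most abundant conformation of the very preparation that was probed, under the same conditions. The data describe exactly that population, so ordinary SHAPE-directed folding is appropriate.

1. Subtract the untreated background and normalize the reactivities. Mark poorly measured positions as missing, since a zero would reward pairing.
2. Confirm that the duplicates agree, and then combine them.
3. Convert each reactivity r into a pairing energy of 2.6 × ln(r + 1) − 0.8 kcal/mol. Setting this to zero gives r of about 0.36, so lower values favor pairing and higher values discourage it.
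4. Fold all 3.2 kb with these restraints. Set no maximum pairing distance, and force no helix unless it has been independently verified.
5. Calculate pairing probabilities, or sample suboptimal structures, with the same restraints.
6. Build the model from the highly probable helices, checking that their strands are mostly unreactive. Label regions with competing folds as uncertain, and remember that standard folding omits pseudoknots.
7. Compare the scattering calculated from the resulting three-dimensional model with the measured curve. This checks overall shape, although it cannot prove an individual helix.

There is no need to reserve places for helices predicted only without SHAPE. A strongly reactive strand is good evidence that a helix is absent from most of these molecules, which is the question the facility asked.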